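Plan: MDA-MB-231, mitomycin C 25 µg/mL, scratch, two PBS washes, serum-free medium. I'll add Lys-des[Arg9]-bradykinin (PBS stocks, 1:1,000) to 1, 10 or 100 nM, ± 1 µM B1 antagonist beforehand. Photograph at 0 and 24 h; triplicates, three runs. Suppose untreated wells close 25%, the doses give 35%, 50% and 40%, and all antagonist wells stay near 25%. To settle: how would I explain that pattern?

Picture a cell at the wound edge. Mitomycin has cross-linked its DNA, its neighbours have been torn away, and it has been rinsed twice and left without serum. It is stressed and unlikely to divide, but it can still crawl, as the 25% baseline closure shows. Cells in every well share that history.

Next it meets the peptide and its vehicle. Could the vehicle itself move it? At 1:1,000, it experiences 0.1% PBS in an already buffered salt solution, minutes after being bathed in neat PBS. That negligible change would have to double closure. The same volume also arrives with every dose, so it cannot explain either the differences between doses or their disappearance with antagonist.

Over the following minutes, 1 nM peptide occupies some of the cell's B1 receptors and 10 nM occupies more, driving the protrusion and adhesion turnover that add up to movement over hours. At 100 nM, stronger signalling may upset the balance between gripping, contracting and letting go. Downstream adaptation is also possible, although B1 itself desensitises relatively little. Might the cell instead be injured by the time you photograph it? That is unlikely with 100 nM of this peptide, especially as closure remains above baseline. If the antagonist arrives first, the cell receives little extra signal and keeps its basal pace, which also argues against the antagonist simply poisoning it.

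I would explain your pattern as B1-mediated stimulation of migration, with a bell-shaped response peaking near 10 nM among the doses tested. The gains are 10, 25 and 15 percentage points, and the antagonist removes them all, while basal movement needs little B1 activity. Provided the drop from 50% to 40% holds across your runs, describe 100 nM as above the optimum, with excessive signalling or adaptation as possible causes that this assay doesn't distinguish.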